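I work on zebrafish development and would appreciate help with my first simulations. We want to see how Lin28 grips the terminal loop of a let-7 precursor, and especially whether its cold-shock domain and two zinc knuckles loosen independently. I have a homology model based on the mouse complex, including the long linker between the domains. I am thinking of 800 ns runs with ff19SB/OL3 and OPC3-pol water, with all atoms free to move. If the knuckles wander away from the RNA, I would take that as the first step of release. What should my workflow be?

With that setup, wandering knuckles would not demonstrate a release pathway. OPC3-pol, also called O3P, is a polarizable water that, with ff19SB/OL3, disorganizes some proteins in folded RNA complexes within hundreds of nanoseconds. It attacks long loops and termini first, and the added motion is easily mistaken for better exploration. I can't say whether your Lin28 model would suffer, but the artifact could look just like your hoped-for result.

Start by rebuilding the system in fixed-charge water. As your runs approach a microsecond, use ff14SB/OL3 in SPC/E with the corresponding ion parameters. After minimization and equilibration, run independent replicas at constant pressure and 310 K, taking 4 fs steps with repartitioned hydrogen masses.

Next, follow the distances from each zinc to its ligands. Free zinc often escapes even in fixed-charge water. You are studying RNA release, so if a zinc departs, try restraining it and check the knuckle in a short simulation before committing more time.

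For a second view, add otherwise matched ff19SB/OL3 replicas in OPC, a fixed-charge model distinct from OPC3-pol. It is workable with simple RNA like yours. Never use it as your sole reference, though, since on the microsecond scale it breaks up some intricate RNA folds and much of the L1 stalk's protein-RNA interface.

Then take the contacts in your starting model and sort them into protein, interface and any RNA tertiary contacts. Chart their survival over all 800 ns, separately for each domain. A quiet first half does not excuse you from checking the second. When contacts vanish in several OPC runs, fail to return and remain present in SPC/E, treat that as probable damage and watch those residues in the movie.

Finally, assess whether the domains loosen independently, using the movements that survive this comparison and leave both zinc sites intact.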